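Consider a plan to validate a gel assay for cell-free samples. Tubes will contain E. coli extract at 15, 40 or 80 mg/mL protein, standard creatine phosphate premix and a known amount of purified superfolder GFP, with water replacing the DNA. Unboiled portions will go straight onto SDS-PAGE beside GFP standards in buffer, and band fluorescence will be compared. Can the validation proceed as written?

Holding a premix constant across a wide range of extract often confounds a comparison, because the mixture may suit only one end of the range. In batch expression, the nucleoside triphosphate optimum rises with extract concentration. Dense reactions consequently make much less protein unless the dose is roughly doubled or tripled, and their faint bands could be mistaken for poor detection.

That effect acts on synthesis, and these tubes synthesise no GFP. They have no template, and all their reporter arrives folded and in a known quantity. Differences between bands will therefore reflect recovery and measurement, which are what the validation is meant to examine.

The plan is ready. Use the standard premix at all three extract levels, load equal volumes, and express each band as a fraction of the matching standard on the same gel.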